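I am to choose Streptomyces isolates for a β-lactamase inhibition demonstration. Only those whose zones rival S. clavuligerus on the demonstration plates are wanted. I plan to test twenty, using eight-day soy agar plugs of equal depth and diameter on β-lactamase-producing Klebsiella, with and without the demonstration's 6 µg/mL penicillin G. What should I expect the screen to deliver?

Uneven plugs would be the obvious objection to comparing zones, but these will all be the same size. What catches my attention is that strangers are being judged at a dose suited to a champion, which can make lesser responses vanish entirely. Similarly, a dose of the drug CX-5461 that stresses well-fed cancer cells can seem inert without glutamine, for unknown reasons, though a higher dose can work.

Some of my blanks may indeed be weak producers that would show at 60 µg/mL. If I needed to call them negative, I would need plates at 0, 6 and 60.

But I only need isolates that rival the control at 6, and anything invisible there has already failed that requirement. I should get the right shortlist, even if it is short or empty. I will run the plates as planned, keep isolates with large penicillin-dependent zones, and mark the others "not selected".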